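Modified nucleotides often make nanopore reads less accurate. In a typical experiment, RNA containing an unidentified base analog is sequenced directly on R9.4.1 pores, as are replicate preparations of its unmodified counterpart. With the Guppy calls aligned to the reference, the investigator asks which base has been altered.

Summing errors by base can mislead, because uridine, the base most often miscalled anyway, may show the greatest rise even when cytidine bears the modification. Work position by position. Divide mismatches by matches plus mismatches, subtract the unmodified replicates' average at that position, and rank the results. Then inspect the reference bases in the uppermost 5%. The altered base is probably the one concentrated there compared with both the lowest 5% and the transcript generally. As this rule is only lightly tested, confirm it on RNA with a known modification.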